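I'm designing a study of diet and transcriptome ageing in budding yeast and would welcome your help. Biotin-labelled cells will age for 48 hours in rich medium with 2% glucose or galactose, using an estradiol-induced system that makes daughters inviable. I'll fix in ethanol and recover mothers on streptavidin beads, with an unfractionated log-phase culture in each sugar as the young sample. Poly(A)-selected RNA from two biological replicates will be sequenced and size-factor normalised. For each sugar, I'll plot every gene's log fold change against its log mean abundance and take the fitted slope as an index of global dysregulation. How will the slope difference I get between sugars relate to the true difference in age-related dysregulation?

Let's write each measured slope as an ageing term plus whatever else separates old from young. If ageing lifts normally quiet genes relative to abundant ones, the ageing term is negative. Size-factor normalisation moves all the log fold changes up or down together, so it essentially changes the intercept and leaves our slope alone.

The first extra term is handling. Our mothers have been labelled, exposed to estradiol and purified, while the young cells have not. That could tilt each slope, but both sugars get the same treatment, and fixation stops the cells responding during purification. Any shared tilt drops out when we subtract. To survive, it would have to differ by sugar, for example through much worse RNA degradation or daughter carry-over in one set of mothers. Modest differences are plausible, but degradation mainly biases poly(A) libraries by transcript length, and a few small daughters add little RNA. We can check gene-body coverage and purity.

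Next, our young references differ, because galactose already derepresses GAL and respiratory genes. Those genes have less room to rise with age, which could flatten the galactose slope. However, the strongly shifted genes are a small minority of roughly 6,000, and most quiet genes are quiet in both sugars. Refitting without the sugar-responsive genes will show how much they contribute.

Finally, could the plot manufacture a slope? Using young abundance alone on the horizontal axis would do so through regression to the mean. Averaging young and old largely avoids that, provided we use similar depths and filter out near-zero counts consistently.

So we should expect the slope difference to track the true difference in direction and approximately in size, with the more negative slope marking greater dysregulation. Each individual slope may carry a handling offset, so the difference is more trustworthy than their ratio. It describes mothers at 48 hours, and bud-scar counts will tell us whether it also holds at matched replicative age.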